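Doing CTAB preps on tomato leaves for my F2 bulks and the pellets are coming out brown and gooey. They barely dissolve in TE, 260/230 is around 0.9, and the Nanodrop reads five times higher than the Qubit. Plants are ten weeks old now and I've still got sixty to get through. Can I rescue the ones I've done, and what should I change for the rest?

Yes, most should be rescuable. The goo is polysaccharide and the brown is oxidised phenolics, both common in older tomato leaves. RNA and contaminants inflate the Nanodrop reading, so trust the Qubit.

Dissolve each pellet in 500 µl TE at 55°C, spin out anything insoluble, and treat with RNase A (100 µg/ml, 30 minutes, 37°C). Bring NaCl to 2 M, extract with chloroform, then precipitate with two volumes of ethanol. The salt keeps much of the polysaccharide dissolved. Wash twice with 70% ethanol and don't overdry. If a pellet stays brown, try a cleanup column or extract again, since oxidised phenolics bind DNA stubbornly.

For the remaining sixty, take just 50 to 100 mg of the youngest leaves or side shoot tips, ideally after a day or two in darkness to reduce starch. Grind frozen and immediately add 1 ml of hot CTAB buffer containing 1.4 M NaCl, 2% PVP-40 and fresh 1 to 2% mercaptoethanol, working in the hood. Incubate for 30 minutes at 65°C, extract twice with chloroform, and include RNase. Precipitate with 0.7 volumes of isopropanol for only ten minutes at room temperature.

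Try four samples first, aiming for a 260/230 above 1.8. Freeze spare tissue from every plant, and pool equal DNA amounts by Qubit.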